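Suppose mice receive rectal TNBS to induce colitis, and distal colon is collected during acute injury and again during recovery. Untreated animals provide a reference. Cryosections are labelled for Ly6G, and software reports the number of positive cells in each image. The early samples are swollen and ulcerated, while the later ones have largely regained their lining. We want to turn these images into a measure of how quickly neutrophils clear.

Begin with the cells that bind the antibody. Neutrophils do, but so do distal colonocytes, which express Ly6G strongly even at rest. Proximal epithelium contributes little or nothing. The positive count is therefore approximately T = N + E, where N represents neutrophils and E represents positive epithelial cells.

In untreated tissue, N is almost zero, so T₀ ≈ E₀. Subtracting this reference gives T − T₀ ≈ N + (E − E₀). This equals N only if the epithelial contribution stays constant. Here ulceration lowers E and healing can restore it, concealing a fall in N.

One measurement cannot resolve two unknowns, so each cell needs further labels. Use EpCAM to assign epithelial cells first, then obtain N from EpCAM-negative cells that stain for neutrophil elastase. Resolve overlaps within crypts by eye.

Swelling enlarges area, so report N/L for each mouse, where L is the length of muscularis mucosae examined at a fixed distance from the anus.

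The size of E in images has not been established. Check your classification by confirming neutrophil-shaped nuclei with DAPI and a value of N/L near zero in untreated animals.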